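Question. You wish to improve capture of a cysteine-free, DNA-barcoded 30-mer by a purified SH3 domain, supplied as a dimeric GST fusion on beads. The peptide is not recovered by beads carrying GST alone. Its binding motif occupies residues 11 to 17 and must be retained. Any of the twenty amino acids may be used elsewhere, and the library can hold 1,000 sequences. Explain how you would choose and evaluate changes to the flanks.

Model answer. Binding to the support or fusion partner is the obvious concern, but the GST-only beads exclude it for the parent.

The task involves editing outside a recognition motif and judging success by the number of molecules recovered. Recovery reflects everything about a molecule that affects its passage through the assay. An edit designed to strengthen binding can therefore lower the count, and an apparently meaningless edit can raise it.

A dimeric bait makes it tempting to add one cysteine, so that linked peptides could occupy both sites. Building every candidate that way might handicap the whole library and hide useful flanks.

The grounds for caution come from antibody capture in PepSeq. There a lone cysteine tends to reduce enrichment regardless of its distance from the epitope, possibly through disulfide formation, though this is untested. Other flanking substitutions produce sizeable gains and losses with no consistent trend by amino acid. Whether an SH3 domain behaves likewise is unknown, and it may also make real contacts beside its motif.

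I would therefore keep the parent cysteine-free and test all 19 substitutions singly at the 23 flanking positions. These 437 variants would run in triplicate with wild type, plenty of nonbinders and bait-free controls. Grouping by introduced residue should show whether cysteine loses signal across distant positions, and the median ratio to wild-type Z would give the size. I would select other changes on their measured scores, retest any combinations, and confirm affinity independently.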